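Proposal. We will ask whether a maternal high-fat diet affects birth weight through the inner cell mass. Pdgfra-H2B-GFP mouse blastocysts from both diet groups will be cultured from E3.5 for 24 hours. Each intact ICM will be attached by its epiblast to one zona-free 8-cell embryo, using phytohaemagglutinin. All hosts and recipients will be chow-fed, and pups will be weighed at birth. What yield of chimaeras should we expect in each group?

Review. Readers will ask whether diet could act through the uterus, but using chow-fed recipients throughout removes that route. The yield depends more on the choice to attach a two-layered tissue by one layer, when the partner has to grow around both. If the remote layer is an organised epithelium, it can be left on the outside for good. Probably the covering cells, once polarised themselves, cannot spread across it, whereas they can surround it if they meet it early.

In this design the remote layer is always primitive endoderm. It will stay at the surface, interrupting the trophectoderm that only the host can supply. Expect cavitated embryos and a respectable number of implantations, followed by few or no births in either group. You would have nothing to weigh, and might conclude that late ICMs cannot support development.

Reverse the attachment, so that the endoderm contacts the blastomeres and the epiblast is the free face. Identify the GFP-positive side while the ICM is still separate from its host, in M2 with 300 µg/ml phytohaemagglutinin, and nudge that side into contact. Rinse, verify the orientation in KSOM, and transfer to day-one pseudopregnant recipients after about 24 hours. For control donors assembled this way, budget on roughly three births per ten embryos transferred. The high-fat group's yield will have to be measured.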